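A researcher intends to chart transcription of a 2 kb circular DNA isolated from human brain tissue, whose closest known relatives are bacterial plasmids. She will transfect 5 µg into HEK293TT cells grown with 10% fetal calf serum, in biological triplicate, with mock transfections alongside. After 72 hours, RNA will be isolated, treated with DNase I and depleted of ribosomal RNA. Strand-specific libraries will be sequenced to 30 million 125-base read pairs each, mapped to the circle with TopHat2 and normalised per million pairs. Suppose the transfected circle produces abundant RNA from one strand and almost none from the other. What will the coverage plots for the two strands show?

Strand-specific libraries preserve each RNA's orientation, so the two strands are counted separately. Could related RNA already in the cells be credited to the circle? It would need near-identical sequence to align as 125-base reads, and high abundance to rival the transfected template. That is unlikely for a human cell line and a relative of bacterial plasmids, and any such background would also appear in the mocks.

The plots will therefore be strongly asymmetric in all three replicates. The active strand will show high, somewhat uneven coverage across its transcribed regions, the opposite strand will lie close to baseline, and the mocks will be essentially empty on both.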